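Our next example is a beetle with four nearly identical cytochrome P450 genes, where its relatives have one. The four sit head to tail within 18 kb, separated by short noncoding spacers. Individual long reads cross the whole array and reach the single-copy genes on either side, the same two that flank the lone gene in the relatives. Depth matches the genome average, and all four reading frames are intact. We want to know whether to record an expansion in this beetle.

With copies this similar, first ask what the repeated unit is. Sometimes it turns out to be a large integrated DNA virus that carries one host-like gene and occurs many times in the genome. In that case, similarity runs far beyond the gene, through a shared set of neighbors, and intact reading frames offer no reassurance.

Here we can already see the entire unit. It consists of one P450 gene and a short spacer. The array occupies the family's ancestral position, with ordinary beetle genes immediately on both sides. No larger element accompanies these copies, so there is no virus to reconstruct, and we proceed in the usual way.

Could they be uncollapsed haplotypes? Single molecules contain all four, so they lie together on one chromosome, and the normal depth agrees with the assembled count. We therefore record four host paralogs, a net gain of three by tandem duplication. Then we build the gene tree with the relatives' sequences. Be careful about dating the events, since gene conversion can keep older copies looking young.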